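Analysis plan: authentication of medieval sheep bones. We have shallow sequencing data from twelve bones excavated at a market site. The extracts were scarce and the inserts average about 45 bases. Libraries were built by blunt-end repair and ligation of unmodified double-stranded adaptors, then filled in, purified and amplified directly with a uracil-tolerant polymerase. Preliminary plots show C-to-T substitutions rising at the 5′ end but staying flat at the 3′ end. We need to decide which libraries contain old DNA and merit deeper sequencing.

We will score the 3′ end for G-to-A substitutions, because these libraries are double-stranded. End repair removes 3′ overhangs and fills in opposite 5′ overhangs, placing adenine across from each deaminated cytosine. Ordinary damage therefore reads as 5′ C-to-T and 3′ G-to-A.

A flat 3′ C-to-T curve would need investigating in a single-stranded library, where that substitution should rise at both ends. In such preparations, destroying uracil-containing adaptor dimers with uracil-DNA glycosylase and APE 1 can erase the 3′ signal while yield and mapping rate look normal. Our libraries had no such digestion and were never expected to show a 3′ C-to-T rise, so standard authentication applies.

For each bone, we will trim adaptors, map to the sheep reference, remove duplicates and plot substitutions by distance from each end. We will process the blanks identically. Libraries with short inserts, both expected rises and enough unique sheep reads will go forward, provided the blanks show no meaningful contamination. The flat curve gives us no reason to change adaptors or rebuild anything.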